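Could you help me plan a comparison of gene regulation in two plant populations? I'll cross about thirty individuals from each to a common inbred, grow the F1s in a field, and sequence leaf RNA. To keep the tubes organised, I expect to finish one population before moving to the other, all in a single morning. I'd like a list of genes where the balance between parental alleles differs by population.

A quick comparison could credit ancestry with differences that come from your collecting route. In field maize hybrids, leaf allele ratios at a small minority of genes, hundreds in all, shift with collection order inside about 90 minutes. In another species, check for this yourself. Time and position haven't been disentangled, so balance both. Plant the populations as neighbouring pairs in randomised blocks, collect straight along the rows, and record the sequence. Then model each log ratio on population, block and a cubic in order. List only differences that survive, and treat any population-by-population collection as confounded until you repeat it interleaved.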